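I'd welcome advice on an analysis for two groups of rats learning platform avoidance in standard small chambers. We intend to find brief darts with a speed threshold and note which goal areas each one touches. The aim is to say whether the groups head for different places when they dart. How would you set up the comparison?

Build it around two labels per dart, and keep the full tracks so that you can make both.

Start with the frames from onset to offset, and record platform, lever, both or neither. This tells you where rapid movement occurs, but leaves open where the rat set out from or ended up.

Next, record the category for a window running from 1 s ahead of onset until 1 s past offset. This step matters most. In rats on this task, so small an addition can turn a large group difference in darts touching only one goal into no detectable difference, and can bring other contrasts into view.

Compare the groups' category shares under each window. Resist picking a winner, since the longer one can only retain or gain zones and may span more than one movement. If you want to describe a dart as part of a journey between goals, confirm that the path is uninterrupted.

Take counts and peak speeds from the original darts. For where the rats go, report both analyses and say where they disagree.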